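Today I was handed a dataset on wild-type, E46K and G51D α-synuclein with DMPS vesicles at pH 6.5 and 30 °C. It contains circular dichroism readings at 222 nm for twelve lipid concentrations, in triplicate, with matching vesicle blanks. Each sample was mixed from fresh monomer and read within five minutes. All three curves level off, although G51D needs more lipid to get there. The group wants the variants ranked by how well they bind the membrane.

Can I trust these plateaus? With these proteins and this lipid, I would worry if I were ranking aggregation from thioflavin T time courses. Slow variants can stay quiet for 200–300 h and then far surpass wild type, which calls for 400–600 h of recording alongside structural checks.

Here, though, each point comes from fresh monomer read within minutes, and the horizontal axis is lipid concentration. The curves flatten because nearly all the protein is bound. Fibrils that might form weeks later play no part in these readings, so an ordinary binding analysis is right.

I will subtract the vesicle blanks and convert to mean residue ellipticity. The bound fraction is (observed − free)/(fully bound − free). I will fit each titration for the dissociation constant and the number of lipids per protein, using a model that allows for depletion of free lipid. Then I will inspect the residuals and compare confidence intervals, leaving variants tied where the data cannot separate them. The group can have its binding ranking today.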